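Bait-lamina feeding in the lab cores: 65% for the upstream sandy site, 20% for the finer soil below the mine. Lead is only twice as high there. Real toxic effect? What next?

It could be real, but I wouldn't blame lead yet. Soil differences alone can produce that gap, and a doubling means little without the actual concentrations and pH. I'd check these in order:

1. Rule out moisture, which strongly affects feeding. Finer soil can be waterlogged, or effectively drier at the same water content or percentage of water holding capacity, because fine pores hold water tightly. Rerun both at the same suction, around minus 10 kPa by tensiometer, and the same temperature. If the gap closes, moisture was the likely cause.
2. Extract and count worms, enchytraeids and springtails. A small core may simply have missed the feeders, though scarcity could also reflect pollution.
3. Measure pH, organic matter, conductivity, and total and calcium chloride extractable zinc, cadmium, copper and lead, plus arsenic. Below mines, zinc or acidity often matters more than lead.

The most useful next experiment is to add a clean soil matched for texture, pH and organic matter. Defaunate all three by freezing and thawing, match their suction again, then add equal numbers of enchytraeids or Eisenia. For Eisenia, about minus 4 kPa is a workable starting point, often 65 to 80% of holding capacity in natural soils, but check each soil. Use at least five containers per soil, treating each as one replicate, and read the strips when the reference reaches about half eaten. Insert and immediately withdraw a spare strip to check for bait lost through abrasion.

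If feeding remains low only in the mine soil, toxicity is likely. If you can't find a matched reference, sample similar soils along the contamination gradient instead.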